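Synthesis and delivery are separate events, and evidence of the first does not establish the second.

Consider Cas13, which uses guide RNAs to recognise other RNAs. Guides transcribed from a U6 promoter are duly made, but are largely retained in the nucleus. Against a cytoplasmic target they appear feeble. Any assay that presumes arrival can thus blame a component for a failure of transport.

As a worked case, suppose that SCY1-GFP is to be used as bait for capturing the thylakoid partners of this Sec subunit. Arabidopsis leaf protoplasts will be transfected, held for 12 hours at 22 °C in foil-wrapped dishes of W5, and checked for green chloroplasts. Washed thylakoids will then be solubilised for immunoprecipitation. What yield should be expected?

The bait corresponds to the guide, and the stroma to the nucleus. Green chloroplasts demonstrate import only, so expect little bait in the thylakoid preparation, and few partners. One might wrongly decide that the tag prevents assembly.

The foil is responsible. SCY1-GFP stays stromal in darkness and reaches thylakoids in light, probably because insertion depends on a stronger proton motive force. Unlike the guides, it needs no new construct. Incubate for 12 hours under growth lights, timed to the donor plants' day. Retain one wrapped dish as an import-only control, and verify overlap with chlorophyll before harvesting the lit cells.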